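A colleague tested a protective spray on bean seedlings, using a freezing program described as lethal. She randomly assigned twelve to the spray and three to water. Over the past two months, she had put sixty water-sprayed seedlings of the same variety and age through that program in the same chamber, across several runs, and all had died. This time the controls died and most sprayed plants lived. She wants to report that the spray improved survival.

Her conclusion is sound. A small control group misleads when lethality rests on very few subjects or on someone else's setup, because many plants might then survive unaided. Here, sixty recent controls died under her own conditions. The one-sided 95% upper limit on untreated survival is therefore 1 − 0.05^(1/60), or about 5%, and her concurrent controls agree with that record. Even at that limit, chance would not plausibly leave most of twelve plants alive. Three controls were enough, and she should report the benefit as planned, with the current and earlier counts.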